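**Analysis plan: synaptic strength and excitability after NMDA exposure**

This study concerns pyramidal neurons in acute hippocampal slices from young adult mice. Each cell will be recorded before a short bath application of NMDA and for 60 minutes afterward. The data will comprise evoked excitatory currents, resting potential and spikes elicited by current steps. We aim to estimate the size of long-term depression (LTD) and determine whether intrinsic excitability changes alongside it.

**Main requirement.** Every induction will finish with an immediate chase of the antagonist APV. With washout alone, even a brief exposure can depolarize some neurons beyond recovery. The likely cause is retained NMDA acting on receptors whose magnesium block has been relieved. Removing those cells during analysis could skew our estimates toward resistant neurons.

**Acquisition.** Slices will be superfused at 3 mL/min and 32°C with carbogenated artificial cerebrospinal fluid (ACSF; in mM, 125 NaCl, 25 NaHCO₃, 1.25 NaH₂PO₄, 3 KCl, 25 glucose, 2 CaCl₂, 1.3 MgCl₂, 1 sodium ascorbate). After baseline, they will receive 20 µM NMDA for 3 minutes, then 100 µM APV for 5 minutes, both in this solution, and finally drug-free ACSF. APV will have its own primed line, timed to take over without a gap.

**Comparisons.** We will divide each cell's 60-minute current amplitude by its baseline and compare these ratios with those of time-matched cells receiving APV alone. We anticipate a reduction of around 30% after NMDA and only a slight one in controls. Changes in spike threshold, upstroke and spike count will also be compared between groups, because prolonged recording can itself raise threshold and slow the upstroke. A further group with APV throughout induction should show no LTD.

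**Quality checks.** Recovery will mean a lasting return to near the initial resting potential after several minutes of firing. Reduced firing during long steps will not count as failed recovery. APV alone should leave resting potential unchanged. Starting with the pilot, we will report failures to repolarize by group. Repeated failures will prompt measurement of APV arrival time, while absent LTD will prompt a search for premature delivery or carryover.

**Limitations.** The evidence against plain washout is qualitative, and the contributions of APV, magnesium and ascorbate have not been separated. NMDA receptor responses will not be interpreted while APV remains.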